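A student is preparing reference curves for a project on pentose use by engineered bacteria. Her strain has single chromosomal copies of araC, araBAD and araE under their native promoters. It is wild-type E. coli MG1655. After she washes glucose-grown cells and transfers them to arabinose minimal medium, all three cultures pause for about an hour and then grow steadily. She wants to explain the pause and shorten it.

**1. Should she suspect that araE is doing harm?**

No. That concern arises when the gene is moved into another species. In P. taiwanensis carrying a XylE-containing xylose module, native regulation does not make araE safe, and cultures can stall for long, unequal periods until mutants take over. Findings on such transfers vary between labs and need checking in each host. Her genes, however, are in the organism they came from, and her pause is brief and uniform.

**2. What explains the pause?**

It is ordinary adaptation to a new carbon source. Cells grown on glucose without arabinose contain little of the arabinose transporters and enzymes, and need time to make them. Nothing here calls for deleting genes or sequencing isolates.

**3. What should she do next?**

She should preculture on arabinose and dilute exponentially growing cells into the same medium, prewarmed, at equal starting densities. Running glucose-precultured cells alongside will show whether this shortens the pause. She can then take the slope of ln(OD) against time as her reference rate.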